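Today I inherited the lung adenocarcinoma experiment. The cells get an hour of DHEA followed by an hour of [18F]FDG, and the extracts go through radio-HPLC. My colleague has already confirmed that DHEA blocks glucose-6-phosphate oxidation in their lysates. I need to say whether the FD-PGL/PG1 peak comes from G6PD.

I can't predict a smaller peak from that assay. DHEA and G6PDi-1 can enlarge it and increase uptake, even though G6PD knockdown shrinks it and H6PD knockdown scarcely matters.

I'll redo the lysate test using FDG-6-phosphate, with and without DHEA. Above all, I'll knock down each enzyme on its own, blot both at about 72 hours, and label the intact cells. I'll name G6PD only if its knockdown reduces the peak against controls. Results elsewhere are mixed, so I must check the direction in this line.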